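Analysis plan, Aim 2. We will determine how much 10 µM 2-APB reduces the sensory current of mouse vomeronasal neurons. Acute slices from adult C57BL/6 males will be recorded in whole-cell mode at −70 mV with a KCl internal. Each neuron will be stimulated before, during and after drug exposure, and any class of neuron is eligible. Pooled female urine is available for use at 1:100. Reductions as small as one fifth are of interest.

The stimulus will be 10 nM 17β-estradiol 3,17-disulfate (E1050), which can evoke roughly 500 pA in responsive neurons. Urine at 1:100 activates more cells but gives only about 2–4 pA, so a one-fifth reduction would be comparable to noise. With E1050, that reduction should be about 100 pA.

We will screen apical neurons with focal 5 s pulses, allowing for a yield between less than one in a hundred and about one in ten. Because the expected amplitude rests on limited evidence from genetically modified mice, we will first confirm it in our animals with our internal.

DMSO will be matched across solutions. Repeated vehicle pulses will establish the recovery interval, rundown and coefficient of variation (CV). The number of pulses per condition, n, will be chosen to keep CV × √(2/n) below 0.07.

The endpoint is 1 − I(drug)/I(control), calculated from each neuron's own mean peaks and supported by recovery on washout. We will describe it as inhibition of the sensory response, since this design does not locate the drug's target.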